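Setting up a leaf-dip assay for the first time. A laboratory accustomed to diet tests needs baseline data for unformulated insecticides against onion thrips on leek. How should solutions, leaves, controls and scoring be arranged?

I would use adult females on dipped leek sections in small ventilated containers, scored at 48 hours. The main differences from diet tests are wetting the waxy leaf and preventing escapes.

Dissolve each compound in acetone at about 10 mg/ml, correcting for purity. Dilute into water containing a non-ionic wetter, such as 0.05 to 0.1% Triton X-100, keeping the wetter and acetone constant throughout. Include the wetter even if the compound dissolves fully, since without it a lipophilic insecticide may reach the insects poorly and appear inactive. Start with 1 to 2% acetone, increasing it if material precipitates and controls tolerate more. Find the range with tenfold steps, then use six or seven freshly prepared concentrations in twofold or threefold steps, spanning roughly 10 to 90% mortality.

Grow unsprayed leeks, since even organic produce may carry spinosad. Cut 2 to 3 cm sections of similar age, dip for ten seconds with gentle agitation, and dry for about an hour. Dip controls first and work upwards. If liquid beads off, adjust the wetter before continuing. Bed the pieces on 1.5% agar with cut edges sealed, so thrips cannot hide underneath or inside. Use tight lids with mesh of about 50 µm, as condensation drowns thrips.

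Add 15 to 20 females per container with an aspirator or fine brush, chilling them briefly if necessary. Use four containers per concentration and repeat on three days. Include an acetone and wetter control every time, a water control initially, and a reference insecticide such as spinosad. Hold at 25°C and about 60% humidity, with 16 hours of light.

Score under a microscope, counting thrips that cannot walk when prodded as dead and recording missing ones separately. Add a 72 hour reading for slow compounds, and use young larvae for growth regulators or spirotetramat. Aim for control mortality below 10%, apply Abbott's correction, and repeat runs exceeding 20%. Report probit LC50s with confidence limits and slopes, ideally alongside a susceptible strain, because field populations may already be resistant. State the solvent and wetter levels too, as they affect apparent potency.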